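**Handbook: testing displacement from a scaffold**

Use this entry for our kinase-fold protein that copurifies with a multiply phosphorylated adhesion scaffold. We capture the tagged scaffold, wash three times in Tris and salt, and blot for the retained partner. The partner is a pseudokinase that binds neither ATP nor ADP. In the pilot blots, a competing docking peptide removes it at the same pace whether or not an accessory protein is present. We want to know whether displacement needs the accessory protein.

The partner binds no adenine nucleotide, so the washes cannot have removed ADP from it. That loss matters when an active kinase stalls after phosphate transfer and regulators control ADP departure. Emptying its pocket lets ATP bypass them, and the beads need reloading with ADP and Mg²⁺. Here there is nothing to reload, so run the ordinary displacement assay.

1. Divide one batch of washed beads equally, so that all reactions start with the same material.
2. Add buffer, peptide, accessory protein, or both reagents. The buffer sample reveals spontaneous dissociation.
3. Collect early and late samples at one temperature, because an endpoint can conceal a difference in speed.
4. Divide the partner signal by the scaffold signal and then by the starting ratio, which corrects for uneven bead recovery.
5. Repeat with fresh preparations and less peptide, since a large excess could hide modest assistance.

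If the peptide curves still coincide, accept the straightforward reading that displacement does not need the added accessory protein under these conditions.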